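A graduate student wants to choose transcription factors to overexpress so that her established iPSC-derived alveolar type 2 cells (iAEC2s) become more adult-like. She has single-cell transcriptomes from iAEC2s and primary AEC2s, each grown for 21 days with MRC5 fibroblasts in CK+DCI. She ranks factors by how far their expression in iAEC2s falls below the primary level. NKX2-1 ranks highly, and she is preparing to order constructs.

1. Why might her ranking mislead?

MRC5 lowers NKX2-1 and SFTPC in iAEC2s within a week and makes a subset transitional and KRT17-positive. She could be targeting deficits that her coculture created.

2. Which comparison should guide her order?

She should rerank using feeder-free iAEC2s plated about seven days before capture and primary cocultures plated about 21 days before, harvested together at similar confluence.

3. What remains uncertain?

Feeders and duration still differ alongside origin. The effect's generality is also unproven, so she should pilot one week of coculture, measuring SFTPC and KRT17.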